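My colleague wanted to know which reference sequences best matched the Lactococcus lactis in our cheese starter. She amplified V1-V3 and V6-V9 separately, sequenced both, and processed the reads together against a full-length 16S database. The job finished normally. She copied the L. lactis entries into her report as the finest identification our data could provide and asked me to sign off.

That claim needs two more runs. The combined model fits counts instead of intersecting lists, so a regional PCR surplus or sequencing errors can pull in extra references. A sizeable minority of species come out sharper from their better region.

She should repeat the community reconstruction on each region with unchanged settings. For every run, she should spread each L. lactis group's frequency equally over its members, normalize across the species to get p, and report ambiguity as exp(−Σ p ln p). The lowest value marks her tentative list, pending checks against both regions' reads.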